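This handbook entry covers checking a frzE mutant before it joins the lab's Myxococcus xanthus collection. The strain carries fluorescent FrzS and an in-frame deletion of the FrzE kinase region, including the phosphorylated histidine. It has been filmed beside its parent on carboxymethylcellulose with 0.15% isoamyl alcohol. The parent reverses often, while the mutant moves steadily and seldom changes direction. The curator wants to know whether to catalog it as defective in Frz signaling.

The usual first move is to compare mutant and parent at one strongly stimulating dose and read rare reversals as lost signaling. That is correct for this strain. The reading becomes unsafe when a mutant retains a working kinase but loses a brake, such as the FrzE receiver domain, because strong stimulation can then stop reversals, apparently through excess signal. This deletion removes the kinase itself, so it cannot generate that excess. Proceed with the standard check.

1. Confirm the deletion by PCR and sequencing. The interpretation depends on the genotype, and a mixed or mislabeled stock would undermine it.

2. Use movies of mutant and parent made on the same day with the same batch of coating. Keep the dose at 0.15%, because frequent reversals in the parent show that the assay works and make a defect easy to see.

3. Check that the mutant cells travel normally. Stationary cells cannot display reversals, so apply the same movement criterion to both strains.

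4. Score cells imaged about every 15 seconds for at least 10 minutes. Count a direction change only when FrzS also switches poles, since pilus-driven stick-slip movements can resemble reversals and inflate a low rate.

5. Divide verified reversals by tracked time for each culture, and compare strains across independent cultures. This allows for unequal track lengths and shows the variation between preparations.

6. Restore intact frzE and repeat the assay. Recovery ties the defect to the deletion and argues against a second mutation or an effect on neighboring genes.

7. If these checks pass, catalog the strain as a signaling-defective kinase null. Record the surface and dose, since rates depend on conditions. Neither a fine dose series nor a frzZ double mutant is needed for this assignment.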